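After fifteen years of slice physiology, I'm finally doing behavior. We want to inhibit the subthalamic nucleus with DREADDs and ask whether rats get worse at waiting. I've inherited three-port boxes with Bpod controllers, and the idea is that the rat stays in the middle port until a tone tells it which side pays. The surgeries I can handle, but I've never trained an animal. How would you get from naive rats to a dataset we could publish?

Pilot the task in four to six rats before any surgery. Restrict food to about 90% of free-feeding weight, handle for a week, then train daily: side pokes for sucrose, center initiation, tone discrimination, and finally holds growing to a variable 0.5 to 3 seconds. Advance at 80% correct, allowing six to eight weeks.

Start with roughly 12 hM4Di and 12 fluorophore-only rats of both sexes, refining numbers from pilot variability. Allow four weeks for expression, habituate to injections, then give both groups counterbalanced vehicle and deschloroclozapine (0.1 mg/kg IP), blinded.

Make early center exits your primary outcome, analyzed against scheduled hold with mixed logistic regression, or a count model if exits only pause the timer. Score quick returns to center separately from early side entries, since side entries alone miss responses the rat starts and cancels. Log every port entry and exit, and use accuracy, omissions and movement times to check for nonspecific impairment. Finally, map expression and confirm inhibition in slices.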